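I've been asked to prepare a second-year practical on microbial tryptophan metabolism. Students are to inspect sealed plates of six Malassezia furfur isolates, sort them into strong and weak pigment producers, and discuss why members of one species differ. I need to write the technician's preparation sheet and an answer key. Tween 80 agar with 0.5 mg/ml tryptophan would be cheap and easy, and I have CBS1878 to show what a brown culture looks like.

I should put the class plates on peptone-free modified Dixon (mDixon) agar, with a tryptophan-free partner for every isolate. Otherwise my key could mark a capable producer as weak. CBS14141 looks poor on Tween 80 agar at up to 0.5 mg/ml tryptophan, yet gets browner with dose on peptone-free mDixon or minimal agar. My demonstration strain, CBS1878, browns on all three, so it would make the cheap plates look trustworthy.

Someone is bound to ask why the agar matters. It might be that Tween 80 agar has no added sulfur, since sulfate promotes pigment in liquid culture. Or the pale strain might just grow poorly on it. I'll offer both as possibilities. My preparation doesn't depend on the answer, because changing the medium works in either case.

The technician's sheet will ask for 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre, with a reminder to leave out the usual peptone. Each isolate needs plates at 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, kept at 30 °C. We'll stagger inoculation so that students see day 4 and day 8 cultures. They will score the colonies and the agar against the matching zero plate.

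I'll do a rehearsal to write the key. If I want to reuse any old Tween 80 scores, I'll plate equal inocula on both agars, with and without 0.5 mg/ml tryptophan. Tryptophan-dependent browning on mDixon beside a pale Tween 80 plate on day 8 will tell me that the old score was an underestimate.

The worksheet will ask about pigment only. Many indoles are colourless, so calling anything a low indole producer would take mass spectrometry or a receptor assay on cultures with and without tryptophan. For a pale isolate seen only on Tween 80 agar, the answer that earns the mark will be "unclassified".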